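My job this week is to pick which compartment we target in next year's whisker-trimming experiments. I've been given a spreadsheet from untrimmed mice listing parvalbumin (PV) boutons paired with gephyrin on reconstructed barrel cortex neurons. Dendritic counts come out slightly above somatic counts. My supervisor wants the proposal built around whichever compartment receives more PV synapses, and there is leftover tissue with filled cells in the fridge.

These counts arise only where gephyrin is bright enough to see. That excludes around a tenth of dendritic PV synapses but perhaps a fifth to a third of somatic ones, enough to reverse our narrow ranking. Those fractions are too thinly supported to use as corrections. Before choosing, I'll stain the leftovers and count PV boutons whose synapsin apposes GABA-A receptor α1 on the filled neuron. I'll measure each compartment's miss rate against synapses found by electron microscopy, then compare (count − false positives)/(1 − miss rate). The proposal can follow that result.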